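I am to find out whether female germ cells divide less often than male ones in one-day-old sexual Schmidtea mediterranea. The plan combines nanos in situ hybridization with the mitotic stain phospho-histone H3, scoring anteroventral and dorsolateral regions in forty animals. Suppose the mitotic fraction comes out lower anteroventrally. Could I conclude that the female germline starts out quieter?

My denominator is defined by a single marker in very young animals. A marker's reputation may come from other stages, and any extra cells it labels will lend their behavior to the population I name. I remember that the mouse thalamic driver Slc6a4-Cre also labels deep cortical neurons at birth, so ablation aimed at the thalamus depletes them too, probably directly.

My unintended population lies beside the brain. About 60% of anteroventral nanos-positive cells lack piwi-1 and are probably somatic, whereas the dorsolateral ones essentially all have it. Only my female denominator would be inflated, by roughly 2.5-fold. If the extras don't divide, equal mitotic fractions would look like a female value just 40% of the male one.

So I couldn't draw that conclusion. I need piwi-1 in its own channel, and klf4l won't do instead, because it marks only about 56% of female germ cells. I will identify nuclei surrounded by both nanos and piwi-1 in single sections, and score mitoses within that set for each region.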